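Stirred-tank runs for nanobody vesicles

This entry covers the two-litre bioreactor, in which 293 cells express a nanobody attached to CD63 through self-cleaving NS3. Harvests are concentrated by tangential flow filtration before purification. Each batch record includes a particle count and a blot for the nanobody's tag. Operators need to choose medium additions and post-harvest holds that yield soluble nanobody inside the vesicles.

1. Keep asunaprevir out of the reactor. Unblocked NS3 seems to cut slowly enough for both packaging and release, whereas inhibited cultures yield tethered cargo.
2. Purify cold and freeze at −80°C without a warm hold. Washing and warming, even for 72 hours, will not appreciably release cargo after isolation.
3. Give only a side flask 3 µM asunaprevir, because its vesicles show where uncut fusion runs.
4. Compare free nanobody per particle between reactor and flask. This check matters because the practice rests on limited experience with Cre.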